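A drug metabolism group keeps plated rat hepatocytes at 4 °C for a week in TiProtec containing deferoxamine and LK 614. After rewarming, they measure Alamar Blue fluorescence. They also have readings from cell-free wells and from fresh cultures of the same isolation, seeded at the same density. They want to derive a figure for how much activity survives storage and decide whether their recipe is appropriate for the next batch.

The natural first move is to keep the recipe and divide stored signal by fresh signal after subtracting background. Here that is correct.

Cells reduce the dye to a fluorescent product. In the linear range, the reading is F = B + kAt, where B is background, A is the well's metabolic activity, t is incubation time and k is a detection constant. With matching times and settings, k and t cancel, giving:

Retained activity (%) = 100 × (stored F − B) / (fresh F − B).

Since A equals the number of living cells times their average activity, it can fall while live/dead counts hold steady. This matters in human lung slices refrigerated for three to four weeks and rewarmed in their storage solution. There, iron chelators can depress A severalfold without changing the staining, and they are best omitted.

These cultures are hepatocytes, in which chelators have an established protective effect against iron-driven cold injury. The group should keep both additives, average replicate wells, and report the ratio for each isolation.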